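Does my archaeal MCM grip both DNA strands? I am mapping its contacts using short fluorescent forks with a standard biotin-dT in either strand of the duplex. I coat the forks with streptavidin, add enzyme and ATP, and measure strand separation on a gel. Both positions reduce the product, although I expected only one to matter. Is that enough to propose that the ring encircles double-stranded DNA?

Your bands arise only when MCM both loads and travels, so either step could be suffering. With CMG, pre-attached protein can halve the yield, seemingly through impaired loading. For MCM, test this by comparing your sequence with another: enzyme on bare DNA, then blocker, then ATP. Include unblocked forks. Inhibition that disappears upon reordering is no evidence for encircling both strands.

Streptavidin also escapes from duplex biotin-dT while remaining on single strands. Choose traptavidin or a longer linker, and confirm that enzyme-free duplexes retain it in free biotin at your reaction temperature and duration.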